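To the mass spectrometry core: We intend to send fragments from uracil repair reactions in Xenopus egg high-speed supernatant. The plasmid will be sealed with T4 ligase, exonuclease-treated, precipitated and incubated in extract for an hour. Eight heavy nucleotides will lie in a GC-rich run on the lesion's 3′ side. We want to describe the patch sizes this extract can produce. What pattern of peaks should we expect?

Thanks for the details. Your samples will all start in a single conformation, the one that the assembly reaction happens to deliver. Enzymes can treat different conformations of the same molecule differently, so even a very clean pattern may show only part of their repertoire.

In your case that conformation is a relaxed circle. Expect a dominant peak for two-nucleotide replacement, a smaller one for a single nucleotide, and almost nothing longer. It will look like a firm enzymatic stopping point, but that reading would be wrong. Given negatively supercoiled plasmid, this extract extends about two-thirds of its patches past two nucleotides, and roughly a third of all patches reach seven or more. The likely explanation is altered protein assembly before incision, but that is not established.

Please send paired samples. After the exonuclease step, supercoil half of the DNA with gyrase and ATP, allowing about three hours at 37°C, and take the remainder through the same steps without enzyme. Phenol-extract and precipitate each, and confirm the difference on a chloroquine gel before running the repairs side by side. Add a separate 5′-labelled substrate too, because your present labels will miss upstream replacement. We will report each topology separately, treating complete label loss as a minimum length.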